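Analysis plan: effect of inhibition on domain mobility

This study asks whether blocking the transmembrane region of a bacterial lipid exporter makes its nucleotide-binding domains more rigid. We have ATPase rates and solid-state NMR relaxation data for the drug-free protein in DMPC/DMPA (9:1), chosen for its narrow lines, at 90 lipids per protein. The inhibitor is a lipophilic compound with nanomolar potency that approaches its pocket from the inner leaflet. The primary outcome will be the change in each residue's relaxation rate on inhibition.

Most people would first add ten equivalents of inhibitor to the existing preparation and compare relaxation rates. We expect that dose may leave activity close to control, so unchanged mobility would say nothing about coupling between domains. Compounds that arrive through the membrane can require around 30 times the dose in DMPC/DMPA that they need in native-like lipids. Support for that figure is narrow, and poor penetration is an unproven explanation. The mobility analysis will therefore depend on first demonstrating inhibition.

First, we will reconstitute one protein batch into the current mixture and into POPE/POPG (4:1), both at 90 lipids per protein.

Second, we will assay each from 1 to at least 300 equivalents of inhibitor, after one hour at room temperature. A series ending at 100 could miss the response. Rates will be expressed relative to the solvent control in the same lipids.

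Third, we will report maximum membrane loading as R/(R + L), with R and L being the molar ratios of inhibitor and lipid to protein. Ten equivalents correspond to 10%, and 300 to about 77%. Inhibition seen only near the upper value could reflect aggregation or a disrupted bilayer, so we will favour a lipid change over a higher dose.

Fourth, if the curves differ, we will examine penetration by proton magic-angle-spinning NOESY, using mixing times of 50 to 400 ms. Samples will be protein-free vesicles hydrated in heavy water, with about five lipids per drug molecule. Weaker contacts with the acyl chains will count as supporting evidence only, because intensity also depends on motion.

Finally, we will collect relaxation data in the mixture that supports low-dose inhibition, at the confirmed ratio, after checking basal activity and the spectral fingerprint. Matching fingerprints will not be taken to mean matching drug sensitivity. Any lipid change will require a new drug-free dataset, so that lipid effects are not attributed to inhibition.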